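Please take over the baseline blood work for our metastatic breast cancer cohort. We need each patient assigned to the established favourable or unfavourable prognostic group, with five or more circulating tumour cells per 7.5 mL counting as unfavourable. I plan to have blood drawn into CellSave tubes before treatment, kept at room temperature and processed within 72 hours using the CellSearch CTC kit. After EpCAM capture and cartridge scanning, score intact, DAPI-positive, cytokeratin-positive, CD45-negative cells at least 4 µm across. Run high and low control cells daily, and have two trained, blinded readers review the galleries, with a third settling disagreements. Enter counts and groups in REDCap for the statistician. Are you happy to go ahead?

CellSearch counts cells that are captured through EpCAM and meet your staining criteria, so it can miss tumour cells that have lost EpCAM or cytokeratin. That would matter if you needed the total circulating tumour burden. However, the threshold of five cells per 7.5 mL was established in metastatic breast cancer using this same capture method and cell definition. The blind spot is already built into the prognostic groups, and broadening capture would make the cutoff less applicable.

I also considered what could score in a patient with no circulating tumour cells. Leukocytes carried through the enrichment are excluded by CD45, and fragments by the requirements for an intact cell, a nucleus and a minimum size. Benign epithelial cells, including any dislodged by the needle, can occasionally qualify, but that background is usually roughly zero or one cell per tube and is very unlikely to reach five.

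Cell decay could push a patient into the favourable group, but CellSave tubes preserve samples for up to 96 hours at room temperature, comfortably beyond your limit. Drawing before treatment avoids counts lowered by the new therapy, and daily high and low controls should reveal failures of capture or staining. Patients with four or five cells could fall on either side through sampling chance or an ambiguous image. The sampling uncertainty belongs to the established test as well, and your third reader handles disputed images.

I am confident that the risk of systematic misclassification is low, because your patients, specimens and scoring match the test's intended use. I am happy to go ahead as planned.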